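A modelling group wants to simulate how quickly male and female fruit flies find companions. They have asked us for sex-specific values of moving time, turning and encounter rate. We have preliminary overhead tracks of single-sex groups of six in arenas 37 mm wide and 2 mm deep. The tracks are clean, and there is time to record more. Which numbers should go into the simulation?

Start with how each number arises. A measured mean is the unconfined value, B, plus a shift, C, caused by the ceiling at height h. Subtracting males from females gives:

Measured difference = (B_female − B_male) + [C_female(h) − C_male(h)].

Identical arenas cancel the last term only if both sexes respond equally. However, lowering a lid from 3 to 2 mm shifts female locomotion roughly half again as much, probably because females are larger. It also reduces partners in both sexes. The simulation would inherit these effects as biology, so obtain its inputs as follows.

1. Record again at 3 mm for both sexes. A compromise of 2.5 mm is untested.

2. Absorb any extra identity swaps by averaging. A group mean is (x₁ + … + x₆)/6, and exchanging labels largely redistributes contributions within that sum. Keep one sex, genotype and treatment per arena, and treat each video as one observation. Check each metric against a few corrected videos. Individual parameters or mixed groups require corrected identities.

3. Estimate edge and centre values separately, since a pooled mean can dilute a central change. Split them where the wall occupancy peak ends, about 3 mm inward.

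4. Keep six flies throughout, because extra encounters increase turning. Use even visible light, because dim red light fragments walking and reduces interactions.

5. If you need another height or have unusually large flies, record independent replicates of each sex at two heights. For each metric, calculate d = (mean at lower height − mean at greater height) / the larger standard deviation. Regress female d on male d across metrics, separately for locomotor and social measures. A slope far from one suggests unequal sensitivity. Inspect d too, especially for straightness and central movement, since both sexes may shift. Magnitudes near 0.2 are small and those near 0.8 are large.

Label the parameters as measured at 3 mm. The evidence comes from one strain and does not show that C is zero there.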